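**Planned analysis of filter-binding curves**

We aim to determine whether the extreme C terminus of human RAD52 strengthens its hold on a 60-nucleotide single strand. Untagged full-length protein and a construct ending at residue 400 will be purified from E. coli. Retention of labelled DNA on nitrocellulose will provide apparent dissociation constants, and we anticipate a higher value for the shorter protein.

Affinities will be compared within one ring form. RAD52 can contain open and closed rings, indistinguishable by SDS-PAGE. In one laboratory's material, this truncation enriches closed rings, whose binding is approximately tenfold weaker, so unseparated stocks could suggest a false defect.

Since outcomes vary among laboratories, sometimes with only closed rings present, both proteins will be checked by high-resolution cation exchange and electron microscopy class averages. We will report proportions and assay each form separately. Only a difference between matching pools, preferably both open, will count as evidence that the terminus strengthens binding.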